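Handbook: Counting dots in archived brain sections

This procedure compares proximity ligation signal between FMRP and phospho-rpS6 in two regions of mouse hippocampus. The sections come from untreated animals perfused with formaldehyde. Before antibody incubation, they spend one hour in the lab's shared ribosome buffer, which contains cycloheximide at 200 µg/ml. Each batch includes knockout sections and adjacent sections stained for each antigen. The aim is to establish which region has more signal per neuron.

Proximity dots reflect where proteins were when the tissue was fixed. In living cells, emetine or prolonged, strong cycloheximide can reduce a regulator's signal with ribosomes, alongside the eIF2α phosphorylation that marks initiation arrest. These sections meet cycloheximide only after fixation, when translation has ended and proteins are crosslinked. The standard analysis therefore applies.

1. Image both regions with identical settings, because exposure and threshold affect how many dots are detected.
2. Count dots per neuronal cell body using one outlining rule, so that denser packing does not inflate a region's score.
3. Subtract the knockout mean for the same region, because nonspecific signal can vary across tissue.
4. Calculate the difference between the corrected regional means within each mouse, since pairing limits the influence of perfusion quality.
5. Report the average difference and its confidence interval across mice, because animals are the independent units.
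6. Present FMRP and phospho-rpS6 staining alongside the result, since a region with more of either antigen can give more dots for that reason alone.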